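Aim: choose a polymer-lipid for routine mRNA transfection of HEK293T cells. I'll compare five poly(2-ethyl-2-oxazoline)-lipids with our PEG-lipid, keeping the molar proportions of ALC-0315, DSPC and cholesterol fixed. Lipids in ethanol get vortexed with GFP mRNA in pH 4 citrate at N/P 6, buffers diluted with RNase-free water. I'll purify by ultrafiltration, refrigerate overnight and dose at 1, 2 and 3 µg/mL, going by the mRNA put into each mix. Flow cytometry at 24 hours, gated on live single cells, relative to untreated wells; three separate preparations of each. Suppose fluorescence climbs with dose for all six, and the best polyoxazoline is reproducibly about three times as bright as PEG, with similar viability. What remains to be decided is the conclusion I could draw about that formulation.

The doses are based on the mRNA put into each mix, with no measurement of how much ends up encapsulated and recovered. Changing the polymer-lipid can alter particle size, encapsulation and losses on the ultrafiltration membrane, so wells at the same nominal dose may receive different amounts of packaged mRNA. Some of the threefold advantage, or even all of it, could come from better yield.

Would that change my choice? It would matter if I were claiming that each particle enters cells or escapes endosomes more efficiently. My aim, though, is to pick a reagent for routine transfection, where what counts is the expression I get from a given amount of starting mRNA. A formulation that wastes less during preparation is better for that purpose, and dosing by input correctly gives it credit.

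The comparison is otherwise well matched. All six share the same lipid proportions, N/P ratio, purification and storage. Three separate preparations cover the variability of vortex mixing, the rising dose response shows that the readout isn't saturated, and similar viability means that the gain doesn't come at the cost of the cells.

I could conclude that, prepared this way, the best polyoxazoline formulation gives about three times the GFP fluorescence of our PEG formulation per microgram of input mRNA in HEK293T cells at 24 hours, with similar viability. I would adopt it for routine transfections.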